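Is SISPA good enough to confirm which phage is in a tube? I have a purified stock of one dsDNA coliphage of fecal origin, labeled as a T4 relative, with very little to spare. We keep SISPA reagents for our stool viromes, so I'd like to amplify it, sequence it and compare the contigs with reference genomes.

Yes, it is. The worry with SISPA concerns abundance in mixed stool viromes, where Microviridae can take about nine-tenths of the reads, as with MDA. That evidence is slim and mixed from lab to lab, so check it by qPCR before and after amplification when you profile communities. This tube contains a single dsDNA phage, leaving no community proportions to skew. Allow extra sequencing depth for uneven coverage, trim the primer tags and assemble. Then go ahead and confirm the label from the reference matches.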